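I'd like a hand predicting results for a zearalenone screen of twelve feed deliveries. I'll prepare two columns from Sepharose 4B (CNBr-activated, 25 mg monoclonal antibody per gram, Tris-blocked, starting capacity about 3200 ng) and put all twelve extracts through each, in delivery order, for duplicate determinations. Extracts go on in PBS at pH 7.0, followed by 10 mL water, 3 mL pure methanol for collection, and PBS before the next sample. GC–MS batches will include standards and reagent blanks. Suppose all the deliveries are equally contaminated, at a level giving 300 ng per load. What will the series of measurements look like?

Let's follow an antibody through one cycle. It sits in neutral PBS, catches zearalenone, gets a water wash, and then spends a few minutes in pure methanol. Its binding site loosens and releases the toxin, and PBS then gives it a chance to recover. Our worry is that some molecules never refold, so later deliveries meet a weaker column and look cleaner than they are.

Some damage is likely, although covalent attachment to Sepharose restrains unfolding and keeps the antibodies from aggregating. What we measure, though, is the amount captured, and that barely changes while active sites remain in good excess. We start with 3200 ng of capacity for a 300 ng load, so we use under a tenth. The twelfth sample follows eleven elutions, and capacity would have to fall by about 19% every cycle to reach 300 ng by then. Breakthrough would begin somewhat earlier, perhaps at a sustained loss of around 15% per cycle. If we take a rough, plausible loss of 5–10%, we still have about 1000–1800 ng available for the last load. A particularly fragile clone or long waits in methanol could do worse, but brief elution followed by PBS gives us no reason to expect that.

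Could the antibody instead hold on to toxin and pass it to the next sample? Zearalenone dissolves readily in methanol, and 3 mL is several bed volumes for a typical small column, so carryover should be minor.

We should therefore expect an essentially flat series on both columns, near 300 ng less ordinary recovery losses, with analytical scatter and no substantial decline in delivery order. Capacity can fall considerably without showing in those results. We should return the columns to PBS promptly, and since both would age in step, a 300 ng standard passed through each after the last sample would confirm recovery better than agreement between duplicates.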